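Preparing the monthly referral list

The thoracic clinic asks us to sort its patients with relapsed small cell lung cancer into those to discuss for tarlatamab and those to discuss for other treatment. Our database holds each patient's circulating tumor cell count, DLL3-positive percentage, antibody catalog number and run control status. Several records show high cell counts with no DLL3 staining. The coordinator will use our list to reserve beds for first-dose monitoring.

1. Trace each catalog number to its epitope before sorting. Tarlatamab binds outside the cell, so a cytoplasmic tail antibody may miss a responsive tumor whose tail is spliced differently.
2. Label tail-negative records "cytoplasmic epitope not detected; drug binding undetermined," and keep those patients on the discussion list. Passing controls and high counts cannot exclude a patient's splice variant, and dropping a name could cost someone useful treatment.
3. Where negative cells are plentiful, order an extracellular-domain stain on pretreatment material, preferably unpermeabilized. This examines the part the drug needs.
4. Have the tail-encoding region of the RNA amplified and sequenced with a positive-staining control, because expression totals hide isoforms.
5. Update the list using both findings. Mark surface-positive cases with altered tail splicing as probable false negatives. Mark cases negative for both domains with little RNA as low in the sampled cells, since other lesions may differ.
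6. Leave treatment and bed decisions to the clinicians. Low scores remain unfavorable overall, support for the splicing mechanism is limited, and this procedure has not been clinically validated.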